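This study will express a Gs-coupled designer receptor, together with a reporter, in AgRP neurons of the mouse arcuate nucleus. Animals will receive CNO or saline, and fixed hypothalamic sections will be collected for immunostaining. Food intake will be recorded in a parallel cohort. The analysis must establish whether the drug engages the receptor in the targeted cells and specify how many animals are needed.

**Endpoints.** The primary endpoint will be each mouse's percentage of reporter-positive cells containing phosphorylated CREB (pCREB). In these neurons, Gs can raise pCREB and drive days of feeding without detectably inducing c-fos, the usual Gq marker. We will therefore keep c-fos secondary and exclude no animal for lacking it.

**Conditions.** Freely fed mice will receive CNO (1 mg/kg intraperitoneally) early in the light phase, two hours before perfusion. Comparators will be receptor-expressing mice given saline and reporter-only mice given CNO. Mice fasted for 20 hours will control for pCREB staining, and CNO-treated Gq-DREADD mice for c-fos staining.

**Sample size.** A pilot will estimate the pCREB difference, Δ, and between-mouse standard deviation, σ. Groups will contain about 16(σ/Δ)² + 1 mice, giving 80% power at two-sided α = 0.05. Gq effect sizes will not be borrowed.

**Interpretation.** Evidence for this marker pattern covers few animals and conditions, so the pilot will include both stains. We will call c-fos unchanged only if its confidence interval falls within a prespecified margin.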